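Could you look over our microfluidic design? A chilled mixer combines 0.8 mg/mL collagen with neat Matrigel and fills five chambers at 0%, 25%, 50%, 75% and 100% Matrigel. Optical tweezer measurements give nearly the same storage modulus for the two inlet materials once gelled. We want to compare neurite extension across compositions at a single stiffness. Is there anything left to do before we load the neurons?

Probe the three inner chambers first. The 25% chamber will probably match the inlets, but expect the 50% and 75% chambers to be softer than either. Your mixer leaves only 0.4 and 0.2 mg/mL collagen there, and it dilutes the Matrigel as well. Stiffness declines faster than concentration, and sparse, short fibrils connect poorly, so filling their pores is unlikely to make up the difference.

1. Gel at least three chips from one Matrigel lot at 37 °C, and measure several beads per chamber at the same frequency and gel age.
2. Run another chip with buffer replacing Matrigel. Compare fibril length and branching by confocal reflection to see whether Matrigel does more than dilute. Pure Matrigel will show no fibrils.
3. If the middle chambers are soft, add a concentrated collagen feed so that all blends receive the same final collagen concentration. Probe again, because these could be stiffer.

Support for this pattern is limited, and your materials may move the minimum. Wherever you find softening, neurite length reflects ligands, stiffness and connectivity together.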